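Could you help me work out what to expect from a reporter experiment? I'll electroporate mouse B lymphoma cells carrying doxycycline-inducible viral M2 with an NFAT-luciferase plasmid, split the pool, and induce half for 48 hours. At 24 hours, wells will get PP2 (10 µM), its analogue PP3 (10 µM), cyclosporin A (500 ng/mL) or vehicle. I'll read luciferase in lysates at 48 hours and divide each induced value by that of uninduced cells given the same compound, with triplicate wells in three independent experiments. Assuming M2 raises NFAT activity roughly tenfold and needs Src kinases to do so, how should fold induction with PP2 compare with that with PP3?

The inhibitors arrive 24 hours after induction, so some luciferase will already have accumulated. However, firefly luciferase has a half-life of roughly three to four hours in cells, so only about 1% of that pool should remain at harvest. Your reading will mainly reflect transcription during drug treatment.

Fold induction should therefore be much lower with PP2 than with PP3. PP3 does not inhibit Src kinases and should stay near the vehicle value of about tenfold, while PP2 should bring induction towards one, or a few-fold if inhibition is incomplete. Dividing by uninduced cells given the same compound largely cancels general effects on viability and expression. Cyclosporin A should also suppress induction strongly.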